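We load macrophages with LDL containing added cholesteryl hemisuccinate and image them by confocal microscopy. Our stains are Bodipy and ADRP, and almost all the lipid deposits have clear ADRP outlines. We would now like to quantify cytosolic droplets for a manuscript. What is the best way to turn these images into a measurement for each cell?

First test those outlined deposits for a lysosomal membrane. After this loading, ADRP can convincingly ring lipid that appears endolysosomal, inflating droplet counts. Add LAMP-2 to your stain and draw profiles in single slices, with a threshold that leaves acetylated LDL control droplets negative. LAMP-2 peaks flanking Bodipy indicate an endolysosome regardless of ADRP. Count only ADRP-positive objects lacking that rim, and divide their volume by each cell's total Bodipy volume. Other labs' results are mixed, so check your own cells before naming the compartment.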